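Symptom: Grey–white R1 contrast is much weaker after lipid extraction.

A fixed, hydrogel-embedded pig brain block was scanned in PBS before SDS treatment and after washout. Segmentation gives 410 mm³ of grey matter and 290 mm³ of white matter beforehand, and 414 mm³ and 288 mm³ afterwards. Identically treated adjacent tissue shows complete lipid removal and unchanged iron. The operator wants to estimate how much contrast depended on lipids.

Use the direct comparison. It becomes misleading when clearing swells a block, because extra water dilutes the remaining sources of contrast. Such blocks need another scan after shrinking in 47.5% 2,2′-thiodiethanol. Here, both tissue volumes are within about 1% of baseline, so there is no swelling to reverse.

Subtract grey matter R1 from white matter R1 to obtain C for each PBS scan, then calculate 1 − C(after)/C(baseline). Report this as the fraction removed by clearing, which the histology supports attributing mainly to lipids.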